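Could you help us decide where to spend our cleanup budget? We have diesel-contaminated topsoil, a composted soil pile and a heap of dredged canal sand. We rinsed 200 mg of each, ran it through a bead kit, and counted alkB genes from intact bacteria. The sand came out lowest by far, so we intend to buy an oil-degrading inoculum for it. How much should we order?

Hold the order until you know your recovery. Bead-beating sediment, even 200 mg, can sacrifice more DNA than its attached bacteria provide, mimicking a shortage of degraders.

Add counted gram-negative and gram-positive cells to replicates of all three materials. Wash cells free, pellet them, and lyse them either alone or reunited with their solids. For each material, adopt whichever returns more spike, then recount alkB before budgeting. Your soil and compost may favour reuniting, while the sand may suffer badly. Other groups' outcomes differ, so rely on this check.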